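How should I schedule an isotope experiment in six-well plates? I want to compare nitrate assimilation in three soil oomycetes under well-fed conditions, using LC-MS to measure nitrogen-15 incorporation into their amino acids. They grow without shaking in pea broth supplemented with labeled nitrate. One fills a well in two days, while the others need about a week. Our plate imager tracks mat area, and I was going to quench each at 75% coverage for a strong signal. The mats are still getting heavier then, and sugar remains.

**Best answer:** Let the free amino acids left in each well decide the endpoint. In shallow broth, half can disappear by 20% coverage, so yours may be nearly exhausted at 75%. Mats keep gaining weight afterward, and sugar tells you nothing about that pool. Depletion can sharply increase nitrate use in one species while barely affecting another, so even equal depletion could distort your comparison.

1. Use one batch of supplemented broth at a fixed depth, and save some uninoculated as a reference.
2. For each species, sacrifice pilot wells between about 10% and 80% coverage. For round mats, coverage = (mat diameter / well diameter)², so 20% is only 45% of the width. Sample the fast grower several times daily.
3. Filter out hyphae, precipitate protein, and measure free amino acids and ammonium on an amino acid analyzer. Ninhydrin against a glycine standard is cheaper, but also responds to ammonium. Calculate fraction remaining = spent concentration / reference concentration.
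4. Choose a coverage for each species that leaves about half or more, trying 20% first. Pool small mats to get enough LC-MS signal.
5. When quenching, freeze broth from every well and assay it, because inoculum vigor shifts the timing. Keep mats separate until those results arrive.
6. Apply a preset acceptance window before running extracts. Keeping wells with 40–70% remaining is reasonable, although untested.
7. Confirm that residual concentrations are similar across species, and report them beside the enrichments.

The 20% starting point applies to still rye broth about 3 mm deep, so rely on your own calibration for pea broth in wells. If another nutrient runs out first, track that one. It is not established where starvation responses begin, or whether half-depleted cultures are unaffected. An earlier harvest will help you check that your species ranking holds. Older mats may also sporulate, so differences between stages need not all be nutritional.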